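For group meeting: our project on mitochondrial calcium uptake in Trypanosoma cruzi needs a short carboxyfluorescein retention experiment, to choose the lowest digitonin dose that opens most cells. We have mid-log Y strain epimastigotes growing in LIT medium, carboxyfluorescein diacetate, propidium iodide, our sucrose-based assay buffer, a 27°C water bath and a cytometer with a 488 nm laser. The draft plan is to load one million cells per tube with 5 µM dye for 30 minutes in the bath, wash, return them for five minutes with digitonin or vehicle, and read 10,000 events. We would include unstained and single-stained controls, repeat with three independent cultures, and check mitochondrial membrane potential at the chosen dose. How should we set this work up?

Loss of green signal should mean that digitonin has opened the plasma membrane, so what else could dim a cell? Epimastigotes may pump carboxyfluorescein out, but the vehicle tubes spend the same five minutes at 27°C, and gradual export should look quite different from abrupt emptying. Poor loading would show against the unstained control. Propidium iodide gives an independent check, since opened cells should turn red as they lose green, and our single stains handle spillover. Mitochondrial damage is covered by the membrane potential check.

The tubes therefore compare well with one another. We are less sure they compare with the calcium experiment they are meant to calibrate. Digitonin binds membrane sterols and is depleted from solution as it does, so its effect depends on the amount per cell as well as the concentration. A million cells per tube suits the cytometer, whereas calcium uptake in suspension usually takes tens of millions per milliliter. A dose that just opens a sparse suspension could leave much of a dense one intact, especially as we are deliberately choosing the lowest that works. We might then mistake inaccessible mitochondria for weak uptake, and a healthy potential measured in the sparse tubes would give no warning. The direction of that error seems clear, but its size is uncertain enough that we would not trust proportional scaling.

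So we will run the titration at the cell density intended for the calcium assay, in our sucrose buffer. After loading and washing as drafted, we will give vehicle or a twofold digitonin series for five minutes, then dilute about a million cells into buffer with propidium iodide and read straight away. We will take the lowest dose that makes roughly 90 percent green-low and red-positive in all three cultures, and do the planned potential check at that same density.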